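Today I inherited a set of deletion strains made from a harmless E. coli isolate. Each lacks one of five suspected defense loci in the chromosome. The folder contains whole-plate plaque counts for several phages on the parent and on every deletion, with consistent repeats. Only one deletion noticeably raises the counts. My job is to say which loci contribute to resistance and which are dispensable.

What would I see if a locus merely reduced the progeny from each infected cell? Plaques might form equally often with or without it, on every repeat. I therefore cannot call the other four dispensable until I have measured phage multiplication in liquid across the whole set.

Each deletion serves as the control for the parent. I will check that their growth rates match, bring them to equal exponential density, and add 0.005 phage per cell, dosing plain medium for the input. A pilot will tell me when the deletion culture has amplified phage at least a hundredfold without plateauing, perhaps at three hours. Then I will filter the samples and titer them all on one permissive strain lacking these defenses.

With R as final titer over input, each locus contributes log10(R of deletion / R of parent). I need three biological replicates, and I will compare loci within each phage. Support for liquid being more sensitive is limited to one abortive-infection family, so I will tabulate my values beside the plate counts.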